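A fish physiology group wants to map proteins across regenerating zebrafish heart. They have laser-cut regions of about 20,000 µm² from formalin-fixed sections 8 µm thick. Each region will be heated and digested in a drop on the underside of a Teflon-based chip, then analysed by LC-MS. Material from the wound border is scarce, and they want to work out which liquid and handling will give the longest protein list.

Leave detergent out of the drop. The reasoning starts from what reaches the instrument:

Peptide delivered = protein present × fraction extracted × fraction digested × fraction recovered.

In tubes, dodecyl maltoside (DDM) improves the last term by limiting adsorption. A suspended drop touches only a little Teflon, so that term is probably high already. DDM also lowers the surface tension holding the drop, although this cannot explain everything, since it can hurt even when added after heating. Expect identifications to fall as DDM rises, with no low-dose optimum.

The drop must also survive evaporation and support digestion, which leads to these steps.

1. Cover each region with 13 µL of 25 mM triethylammonium bicarbonate (TEAB), which tends to outperform stronger buffer or ammonium bicarbonate. Open drops lose about 0.13 µL per minute, so if collecting into liquid, use 15 µL and finish within 40 minutes.
2. Invert the chip over a prechilled 96-well plate, where trapped vapour suppresses drying.
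3. Reverse crosslinks on a 90 °C block for 40 minutes, block lid off, and cool for five minutes. Drops should stay suspended and lose only about 1 µL.
4. Add 2.5 µL of trypsin/Lys-C at 5–10 ng/µL, choosing 5 for five cells or fewer.
5. Digest for one hour at 37 °C in the hanging drop. Expect to lose about half your identifications if you digest on the tip instead.
6. Add 1 µL of 10% formic acid and spin into conditioned C18 tips at 800 × g for one minute.
7. Search without fixed cysteine alkylation, since none was performed.

The supporting evidence is narrow, and other laboratories' results are mixed. Test zero against low DDM on at least five matched heart regions each, searched separately. Compare identifications, coefficients of variation and missed cleavages, and include reagent and empty-membrane blanks.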